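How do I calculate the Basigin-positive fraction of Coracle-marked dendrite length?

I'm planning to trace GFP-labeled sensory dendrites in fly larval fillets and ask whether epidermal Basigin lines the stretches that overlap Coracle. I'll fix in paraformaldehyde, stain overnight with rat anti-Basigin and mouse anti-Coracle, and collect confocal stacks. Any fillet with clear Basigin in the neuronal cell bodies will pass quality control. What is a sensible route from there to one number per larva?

Change the staining order before you collect any stacks. With that rat antibody, fixing first can leave epidermal Basigin undetectable even though sensory neurons stain. A fillet could pass your quality check and still lack the very signal you want to measure. Given to unfixed tissue, the same antibody labels epidermal borders and dendrite segments that overlap Coracle. The reason for the difference is unknown.

1. Cover freshly dissected, unfixed fillets with rat anti-Basigin at 1:100 for 15 minutes at room temperature. Omit detergent so the membranes stay intact.
2. Give them three PBS rinses, 3 minutes apart.
3. Fix at once in 4% paraformaldehyde for 18 minutes at room temperature.
4. Permeabilize with Tween-20, taking 0.3% as a first guess. It is reportedly needed in place of Triton X-100 for this antibody, though the advantage isn't established. Switching detergent alone won't rescue your original protocol.
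5. Add anti-Coracle, followed by the secondaries. Carry along fillets without the rat primary to measure background.
6. Image with constant settings, and judge the stain at epidermal borders away from neurons.
7. For each larva, divide the dendrite length positive for both proteins by the total Coracle-positive dendrite length, using one thresholding rule throughout.

That fraction describes surface labeling, because live staining misses intracellular pools. The method rests on a qualitative observation, and the antibody might cluster sparse protein, so avoid treating brightness as native abundance.

Independent GFP protein traps show a similar pattern, which argues against pure artifact, but the live stain's specificity hasn't been established. Overlap also can't tell you whether the neuron or the epidermal cell supplies the signal. Calculate your fraction from live-stained fillets, and call it epidermal Basigin only if epidermal knockdown reduces the labeling along those stretches.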